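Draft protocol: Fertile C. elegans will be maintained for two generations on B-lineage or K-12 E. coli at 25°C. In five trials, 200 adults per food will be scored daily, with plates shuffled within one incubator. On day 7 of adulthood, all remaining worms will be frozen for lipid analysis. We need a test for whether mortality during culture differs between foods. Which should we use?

Comments: Uneven temperature is the obvious concern, but shuffling keeps it from favouring either food.

A survival test accumulates evidence across ages, so an unresponsive period can obscure a responsive one, much as a thick surface ring masks changes in bottom biofilm when a well's stain is dissolved together. In full lifespan assays on these diets, deaths after about day 10 dilute the early difference, which is why Wilcoxon is preferred to logrank there.

That failure requires late deaths in the data. Freezing on day 7 means there will be none, so the standard analysis will serve.

1. Record deaths daily, censoring lost worms when they disappear and survivors on day 7.
2. Apply the logrank test, stratified by trial.
3. Report survival through day 7 for each food, with confidence intervals.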